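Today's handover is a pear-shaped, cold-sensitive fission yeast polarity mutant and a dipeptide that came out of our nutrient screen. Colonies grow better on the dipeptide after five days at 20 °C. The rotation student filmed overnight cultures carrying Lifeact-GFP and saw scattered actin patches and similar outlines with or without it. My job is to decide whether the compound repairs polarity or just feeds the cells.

What would these films look like if the dipeptide did repair shape? Possibly just the same. Lifeact changes actin dynamics and can itself make a mutant more normal in shape, shrinking the difference between treatments. The scattered patches don't reassure me, since shape can improve while patches stay dispersed.

1. I'll begin with the untagged parent and check growth in the liquid cultures I image, because a five-day plate benefit may be absent overnight. With calcofluor, I'll score width at the septum, septum curvature, septum number and staining intensity separately.

2. The central experiment has eight conditions: wild type or mutant, reporter or none, dipeptide or none. If the tag alone makes the mutant look more normal, it is suppressing the defect. Growth curves cannot tell me that.

3. Within each biological replicate I'll calculate R = untreated width − treated width, then masking = R(untagged) − R(tagged). I'll report the mean and its confidence interval. A shift in either baseline or response means switching to untagged cells, with phalloidin for actin.

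4. I'll delete a peptidase that cleaves the compound and measure growth across twofold dilutions. If the released amino acids provide the benefit, the required dose should rise. Stronger rescue would favour the intact dipeptide. No change would settle nothing, as other enzymes may suffice.

5. I'll repeat the imaging in that background at an effective dose, since slower breakdown may uncover a shape response. Untreated double mutants go alongside, because the deletion itself might improve shape.

6. Finally, I'll supply the free amino acids and, separately, delete the importer. Intact action inside cells predicts poor rescue by the amino acids and none without uptake.

Masking has been seen in only one mutant, with glutathione, so here it is a hypothesis. If plainly misshapen untagged cells grow better without changing shape, I'll stop blaming the reporter.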